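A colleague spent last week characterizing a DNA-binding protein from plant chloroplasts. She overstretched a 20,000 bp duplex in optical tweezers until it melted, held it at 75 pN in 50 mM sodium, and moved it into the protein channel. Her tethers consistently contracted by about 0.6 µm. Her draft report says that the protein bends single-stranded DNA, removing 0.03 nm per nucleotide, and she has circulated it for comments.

Traces like these can arise when a protein links the loaded strand to its peeled complement, which usually stays attached after melting. Two strands then carry the tension, and each relaxes. This would happen reproducibly, so consistent traces do not establish bending.

The draft first needs an estimate of that effect. Extension per nucleotide is x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). She should fit her own bare single strands, but typical values are L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm. These put x(75) − x(37.5) near 0.05 nm/nt. Her signal is smaller, yet partial coupling could supply all of it.

Whether this protein bridges strands is unknown. To check, she should overstretch a construct nicked twice on one strand, releasing the intervening segment, and verify the remaining strand's elasticity. She should then repeat at 75 pN in the same buffer, using binding and washout kinetics to rule out low occupancy. Losing most of the contraction would implicate the complement. Any bending claim should rest on this new substrate, including measurements at lower forces, where bending is less suppressed.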